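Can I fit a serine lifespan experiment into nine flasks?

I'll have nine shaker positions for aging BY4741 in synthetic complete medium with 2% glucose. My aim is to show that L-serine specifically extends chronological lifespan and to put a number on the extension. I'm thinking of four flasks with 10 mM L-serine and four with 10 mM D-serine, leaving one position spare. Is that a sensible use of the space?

Nine is enough, but split them into three groups and halve the dose.

Your layout treats D-serine as equivalent to adding nothing. In your strain and medium, that holds at 5 mM, but from 10 to 30 mM D-serine makes the cells live longer too. L-serine should still win at 10 mM, so your curves would look perfectly believable. You would just report too small an extension, with no untreated flasks to reveal the error.

At 5 mM, L-serine still works and its mirror image has no effect, which is the clean contrast you're after. Add the supplements when you inoculate, start all the flasks together, and sample them on the same days.

From the mean lifespans, work out L minus untreated for your headline number. Also give D minus untreated, which should be near zero, and L minus D, which is the advantage of the L form. Put a confidence interval on each.

Load the shaker with three untreated flasks, three with 5 mM L-serine and three with 5 mM D-serine.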